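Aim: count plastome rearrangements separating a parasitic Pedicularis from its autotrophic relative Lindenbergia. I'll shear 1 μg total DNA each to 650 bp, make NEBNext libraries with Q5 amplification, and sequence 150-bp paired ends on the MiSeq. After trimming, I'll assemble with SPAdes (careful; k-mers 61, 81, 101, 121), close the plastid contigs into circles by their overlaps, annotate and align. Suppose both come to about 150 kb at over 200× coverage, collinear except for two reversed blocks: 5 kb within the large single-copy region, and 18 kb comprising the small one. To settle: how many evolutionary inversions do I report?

Consider what your plastome is doing before extraction. At about 150 kb with an 18 kb small single-copy region, it almost certainly carries the usual two large inverted repeats. As it replicates, these recombine, reversing one single-copy region relative to the other. Each plant therefore holds both orientations in roughly equal amounts, and both enter your tube.

Shearing then erases the distinction, because a 650 bp fragment cannot span a repeat of roughly 25 kb. Either circle fits your reads equally well at any coverage, so the orientation you get on closing it is arbitrary. Your 18 kb reversal is just the two assemblies representing different isomers.

Could SPAdes also have misjoined the 5 kb block? That would generally require flanking repeats approaching or exceeding your insert size. In single-copy sequence at over 200×, it is unlikely, and read pairs spanning both breakpoints in each species will confirm the joins.

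Report one evolutionary inversion, the 5 kb block in the large single-copy region. Reverse-complement the small single-copy region in one assembly and realign, and the second block should disappear. You would need an outgroup to establish which lineage acquired the real inversion.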